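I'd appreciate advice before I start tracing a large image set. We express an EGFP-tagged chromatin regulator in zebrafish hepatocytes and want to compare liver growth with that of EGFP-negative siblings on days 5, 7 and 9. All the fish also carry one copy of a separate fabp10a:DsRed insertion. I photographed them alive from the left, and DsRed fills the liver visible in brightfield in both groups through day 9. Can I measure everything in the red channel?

Yes, use DsRed for the whole set.

I would answer differently if your red signal came from Cy3-streptavidin and faded in the carriers. That reagent depends on biotin within hepatocytes, and a transgene such as UHRF1 can abolish staining by day 7 while leaving controls unaffected. When siblings have no reporter, the workaround is to measure them by streptavidin and the carriers by EGFP, once paired tracings at an earlier age show that the labels match.

Your fish already share an independent reporter, and your measurement does not involve biotin. A hepatocyte promoter can miss dedifferentiated tissue, but your brightfield images show that DsRed covers the organ through the final day. Switching one group to EGFP would only add an assumption.

Code the filenames, apply one boundary rule to all red images, and keep gut and yolk outside the outlines. Compare projected left-lobe area between genotypes at each age, with confidence intervals. Account for clutch, and for repeated measurements if you photographed the same individuals on successive days.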